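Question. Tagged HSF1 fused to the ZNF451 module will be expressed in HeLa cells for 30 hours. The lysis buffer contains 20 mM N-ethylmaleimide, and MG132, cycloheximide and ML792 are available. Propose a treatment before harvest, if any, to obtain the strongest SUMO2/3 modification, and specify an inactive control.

Model answer. Loss of SUMO to proteases after lysis is already addressed by the N-ethylmaleimide. The subtler issue is that the target shares its raw material with many others, and favouring them all can leave it less. Peptides pooled at a fixed total in an antibody assay likewise lose signal, probably because each is spread too thinly.

Proteasome inhibition would keep SUMO2/3 on competing proteins, so HSF1 might wrongly appear to be a poor substrate.

I would harvest without MG132. It can decrease modification of the corresponding p53 fusion, probably by depleting free SUMO2/3. Reports conflict, and for HSF1 this is only a suspicion, so I would test 20 µM for four hours against vehicle, comparing SUMO2/3-to-tag ratios after immunoprecipitation. The control needs both SUMO-interacting motifs mutated, because single mutants can retain cellular activity.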